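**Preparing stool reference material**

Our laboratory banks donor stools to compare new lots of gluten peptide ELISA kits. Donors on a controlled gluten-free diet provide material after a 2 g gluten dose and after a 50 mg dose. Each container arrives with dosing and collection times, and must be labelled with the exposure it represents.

1. **Keep donors gluten-free for over a week after a normal diet or gram dose, and also require negative stools.** Negatives alone are insufficient because peptides can reappear after several blank days, a week or more after ingestion. Two weeks is a prudent, unvalidated interval.

2. **Give 50 mg about four days before 2 g.** The smaller dose clears sooner.

3. **Homogenise every stool and test two or more aliquots.** Peptide distribution may be patchy.

4. **Compare each positive with all earlier doses.** Allow 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g, because the latest dose need not be the source.

5. **Label by dose only when one window fits.** Mark overlaps "indeterminate, possible carryover" and keep them out of dose-specific pools. Concentration rarely helps, since late excretion can match a fresh small exposure.

6. **Follow some donors after 2 g alone, on the same collection schedule.** Evidence for these windows is limited, and this checks whether our waiting period is adequate.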